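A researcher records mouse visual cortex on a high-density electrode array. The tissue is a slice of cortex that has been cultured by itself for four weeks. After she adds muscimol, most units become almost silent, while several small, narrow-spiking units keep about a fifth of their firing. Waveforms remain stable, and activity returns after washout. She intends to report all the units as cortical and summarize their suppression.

**1. When is it unsafe to read strong suppression as proof of cortical origin?**

It is unsafe when the electrodes can also pick up active thalamic axons. In an intact animal, these may lose around 80% of their firing after cortical muscimol. They are recognized by lingering activity among quiet neighbors together with a slow, widespread second waveform peak. Reports of that suppression are mixed, so anyone recording in vivo should check it by silencing the thalamus.

**2. Could the partly active units here be such axons?**

No. This cortex has grown alone for four weeks. Thalamic fibers were cut from their cell bodies at dissection and have long since degenerated. Small or narrow spikes do not change that, and local cells can keep firing when inhibition is incomplete.

**3. How should she analyze the recording?**

She should treat the units as cortical, as intended. For each, she calculates percent suppression as 100 × (1 − drug rate / baseline rate), then reports the distribution, including the less suppressed units, alongside recovery after washout. No screening for thalamic origin is needed.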